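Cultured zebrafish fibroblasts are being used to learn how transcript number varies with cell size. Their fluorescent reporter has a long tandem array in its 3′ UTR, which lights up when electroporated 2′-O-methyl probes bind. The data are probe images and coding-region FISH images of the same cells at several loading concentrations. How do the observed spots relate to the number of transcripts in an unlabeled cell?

Let N be the undisturbed count. Probe dose c multiplies it by g(c), since binding can raise expression, and reveals a fraction d(c). With FISH efficiency f and independent detection:

FISH spots = N × g × f

Matched spots = N × g × f × d

Thus matched/FISH = d, and g cancels. Even perfect agreement cannot reveal inflation.

Measure g separately by quantitative RT-PCR, dividing loaded by mock-electroporated levels at imaging time and 24 hours. Check protein likewise. Choose the smallest c where d plateaus and g remains 1. Try 0.4-0.8 µM first, recognizing that mammalian thresholds may not transfer.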